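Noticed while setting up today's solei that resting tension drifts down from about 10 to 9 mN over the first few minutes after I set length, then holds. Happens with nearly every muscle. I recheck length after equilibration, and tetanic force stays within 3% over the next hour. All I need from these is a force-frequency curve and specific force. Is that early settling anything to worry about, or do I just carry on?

Carry on. That early settling is normal viscoelastic stress relaxation in the muscle and tendon, plus a little bedding in of the ties. It levels off, you recheck length afterward, and tetanic force holds within 3% for an hour, so your preparations are stable.

Run the force-frequency curve at the rechecked optimal length, without stretching further just to recover 10 mN, and subtract the baseline immediately before each contraction to get active force. For specific force, measure that length before taking the muscle down, then trim, blot and weigh it. Calculate area as mass divided by the product of fiber length (about 0.7 of muscle length in mouse soleus) and density (1.06 mg/mm³).

I'd only check the ties if resting tension kept falling or dropped suddenly after a tetanus.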